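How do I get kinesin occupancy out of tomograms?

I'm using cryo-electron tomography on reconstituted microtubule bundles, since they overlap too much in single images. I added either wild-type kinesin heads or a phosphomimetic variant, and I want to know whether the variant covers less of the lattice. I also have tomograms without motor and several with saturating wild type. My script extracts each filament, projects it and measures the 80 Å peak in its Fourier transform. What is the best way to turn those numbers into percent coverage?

Use the motor density in subtomogram averages instead. In a tomogram, just as in a single image, that peak depends on both how many heads bind and how regularly they sit. Its intensity goes roughly as f² × exp(−4π²σ²/80²), with f the occupancy and σ the RMS axial displacement in ångströms. If your substitution allows 15 Å of wobble, a full lattice gives a quarter of the signal and looks half empty. Dividing by the 40 Å peak won't rescue it.

1. Make sure your bare and saturated controls were acquired and processed like the variant.
2. Look through the slices for a shaggy coat, which hints at disordered heads. Remove damaged filaments and note how common they are.
3. Align and average subvolumes without favoring those that look decorated.
4. Average along the axis and scale each profile to the tubulin wall. Match protofilament number and defocus, and also filament orientation because of the missing wedge.
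5. Integrate the density outside the wall to get M, keeping neighboring filaments out. Make the band wide enough to catch smeared heads. This matters most, since peak height also falls with disorder.
6. Compute C = (M − M_bare)/(M_saturated − M_bare). Take your cutoff from the scatter of saturated replicates, and bootstrap over tomograms.
7. Now compare summed power spectra. High density with a strong line is an ordered coat, while high density with a weak line is a disordered one. Suspect poor coverage only if density is low too.
8. Co-sediment any conflicting or doubtful sample in your imaging buffer and nucleotide. Include a spin without microtubules to reveal motor that pellets alone.

Support for this approach is thin and qualitative, so see whether C behaves sensibly on your controls and agrees with the pellets. Very mobile heads can disappear even from averages, and a disordered coat may never give a sharp map.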